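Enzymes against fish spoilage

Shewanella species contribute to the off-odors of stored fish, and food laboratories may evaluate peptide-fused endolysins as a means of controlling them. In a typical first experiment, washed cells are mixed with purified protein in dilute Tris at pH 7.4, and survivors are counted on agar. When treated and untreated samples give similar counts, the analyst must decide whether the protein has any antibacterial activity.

Compare 20 mM Tris with 20 mM HEPES, each at pH 7.4 and 8.0, before declaring the protein inactive. At a temperature the organism tolerates, take samples at 0, 1, 3, 6 and 12 hours, neutralize them, and determine log10(control CFU/treated CFU) using a surviving control for every combination. Either buffer identity or a modest pH increase can separate apparent inactivity from extensive killing, even without salt, so replicating the first experiment cannot settle the question. No buffer is established as universally best. Performance on cold, salty fish requires its own test.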